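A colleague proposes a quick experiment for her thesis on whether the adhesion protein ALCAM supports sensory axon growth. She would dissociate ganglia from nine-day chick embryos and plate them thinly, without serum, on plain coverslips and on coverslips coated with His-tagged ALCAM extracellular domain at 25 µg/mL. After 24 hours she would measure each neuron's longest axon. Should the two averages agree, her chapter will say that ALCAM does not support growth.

Equal averages would not justify that sentence. In sparse, serum-free, one-day chick sensory cultures, axons are as long on bare glass as on ALCAM-coated glass, yet ALCAM supports axon growth when tethered on a nonstick surface. Adhesion to the background probably conceals its contribution.

Because outcomes vary from lab to lab, she should begin with her own controls. She needs bare glass, any underlayer such as polylysine by itself, laminin as a positive control, and ALCAM doses running well below 1 µg/mL, all scored at 24 hours.

If ALCAM clearly differs from its blank and follows dose, ordinary coating will serve. If the blanks are empty and only laminin works, she should examine ALCAM's binding and activity. If the blanks equal or exceed ALCAM and dose matters little, she should confirm that the protein bound and then retest as follows.

1. Obtain glass with hexagonal arrays of 5 nm gold dots at spacings of 29, 54, 70, 86 and 137 nm. Electron microscopy can confirm the layout.
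2. Block the intervening glass with polyethylene glycol (PEG). This is the central step, because it removes background attachment.
3. Bind a thiol-nitrilotriacetic acid linker to the gold and charge it with nickel to capture the His tag.
4. Apply ALCAM at 1 µg/mL in phosphate-buffered saline overnight at 4°C. Wash five times, for 15 minutes each, and plate.
5. Verify that PEG-only glass remains cell-free, and use linker-only dots to test whether growth needs ALCAM.

These neurons grow axons at spacings of 29–86 nm, but length does not track density or surpass that on bare glass. She should therefore base her chapter on whether axons grow on tethered ALCAM while the protein-free controls support none.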